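The primer pair HepF300/HepR900 can return a spotless Schellackia sequence from a reptile that also carries Hepatozoon, the parasite it was designed to detect. The favoured product swamps the other, and the double infection goes unrecorded.

In human copy-number testing, a variant beneath a primer can silence one gene copy's signal, leaving the answer reproducibly one too low. Both assays report only what they amplify successfully, with no warning about the remainder.

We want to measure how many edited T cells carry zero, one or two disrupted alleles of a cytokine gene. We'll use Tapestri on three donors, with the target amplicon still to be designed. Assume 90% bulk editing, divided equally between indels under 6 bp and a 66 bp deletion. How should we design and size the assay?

Each genotype rests on unlike templates being copied together, so a consistent handicap for one becomes a consistent miscount.

| Assay | Member at risk | False reading |
|---|---|---|
| Parasite survey | Hepatozoon | Single infection |
| Copy number | Variant copy | One copy fewer |
| Droplet genotyping | Long deletion | Less editing, wrong zygosity |

Unlike copy-number dropout, this loss needs no damaged primer site. Short droplet amplicons can under-report deletions longer than about 40 bp, perhaps because small products are poorly recovered, though evidence is sparse.

Try an amplicon near 270 bp, with reads covering the cut, to keep the deleted product above roughly 170 bp. Because this fix is untested, check its indel-length histogram against bulk reads from the same cells. Until they agree, treat zygosity as provisional and size the run for 45% reported editing, the small-indel frequency.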